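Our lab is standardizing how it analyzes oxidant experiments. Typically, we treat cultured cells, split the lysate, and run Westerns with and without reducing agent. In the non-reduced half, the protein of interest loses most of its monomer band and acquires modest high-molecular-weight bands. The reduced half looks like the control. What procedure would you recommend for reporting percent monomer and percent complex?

Two processes can produce that pattern. Disulfide bonding carries protein up the gel, while reversible modification can leave it at monomer size but unreadable by the antibody. Reducing agent undoes both. Consequently, neither monomer loss nor band ratios reliably measure complexes, and a nearly blank monomer position may hold most of the protein.

Make the diagonal gel your standard, so that size is recorded before reduction restores detection. Block cells for five minutes with 100 mM NEM, lyse, and separate without reductant. Cut out the lane and treat it with DTT at 65 °C for 15 minutes, trying 500 mM first and titrating for maximal recovery. Set it across a second gel with a reducing overlay, then run and blot.

Add up all unsaturated signal at monomer height. The share on the diagonal estimates percent monomer, and the remainder estimates percent complex. Both are approximate, as large complexes can be lost at gel entry.

How widespread masking is remains unknown, so check each target. Where lane totals are conserved and match the reduced sample, plain densitometry may be enough.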